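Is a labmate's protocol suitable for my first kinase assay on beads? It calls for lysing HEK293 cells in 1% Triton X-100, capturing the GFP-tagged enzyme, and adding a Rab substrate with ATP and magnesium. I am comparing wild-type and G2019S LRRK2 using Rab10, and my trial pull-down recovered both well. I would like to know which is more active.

Yes, follow that protocol. Triton is a problem for immunoprecipitated LRRK1, which comes down in normal amounts but with low activity. For that enzyme, 0.3% CHAPS or 1% digitonin keeps activity closer to the recombinant level, although both roughly halve Rab7A extraction and so are less useful for lysate blots. Your enzyme is LRRK2, for which Triton is routine, and its relative's sensitivity is no reason to switch. Process both forms identically, include a kinase-inactive control, and compare (phospho-Rab10 / total Rab10) / LRRK2 signal.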